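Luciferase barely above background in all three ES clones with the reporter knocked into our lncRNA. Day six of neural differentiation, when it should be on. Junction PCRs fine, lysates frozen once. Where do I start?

Start with RT-qPCR for luciferase, the lncRNA and a neural marker such as Sox1 or Pax6, comparing your clones with parental cells at days zero and six. Three matching failures suggest a shared cause, which I'd consider in this order:

1. The reporter is transcribed but poorly translated. If luciferase RNA is present, suspect nuclear retention or upstream start codons in the remaining lncRNA sequence. Check the map and fractionate the cells. The fix is moving luciferase to the transcription start site with its own Kozak sequence and polyA signal, preferably without deleting exon 1 or intron 1.

2. Expression is low or mistimed. If the lncRNA is also scarce in parental cells, sample days four to ten. If neural markers are low too, fix the differentiation first.

3. The assay is losing signal. One freeze at minus 80°C is usually fine, but old substrate is a common culprit. Run a constitutive luciferase control with fresh reagent in white plates, and lyse your cells in a quarter of the volume.

4. The insertion disrupted transcription. Suspect this if the untargeted allele switches on but luciferase RNA doesn't. Remove any selection cassette and sequence the whole insert, since junction PCRs miss internal errors. Even a correct replacement starting in exon 1 can fail to report, possibly through lost regulatory or splicing elements. If that's your design, consider retargeting from exon 2.

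If the promoter is simply weak, NanoLuc offers much more sensitivity, while single-molecule RNA FISH would show expression without retargeting.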